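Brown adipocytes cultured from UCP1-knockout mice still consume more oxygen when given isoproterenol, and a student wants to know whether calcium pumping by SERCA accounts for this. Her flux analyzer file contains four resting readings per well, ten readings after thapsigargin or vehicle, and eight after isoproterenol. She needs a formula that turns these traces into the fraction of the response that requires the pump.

Each trace is built in three stages. Cells respire at a resting rate B, move to D after drug or vehicle, and reach P with agonist. It follows that

P − D = (P − B) − (D − B).

Suppose vehicle wells stay flat and then rise by R. Suppose also that thapsigargin lifts resting respiration by S but leaves the peak unchanged. The treated increment, P − D, is then R − S, and apparent inhibition is

1 − (R − S)/R = S/R.

A shift one quarter the size of the response therefore mimics 25% inhibition with no loss of stimulated respiration. Subtracting thapsigargin-only wells removes the same S, because it assumes that drug and agonist effects add.

To keep S out, measure from before the drug, using group means:

Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

The student should infer dependence only if P − B falls and toxicity is excluded. Because a ceiling or compensation could hide a contribution, she should also check FCCP headroom and confirm with SERCA2 knockdown.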